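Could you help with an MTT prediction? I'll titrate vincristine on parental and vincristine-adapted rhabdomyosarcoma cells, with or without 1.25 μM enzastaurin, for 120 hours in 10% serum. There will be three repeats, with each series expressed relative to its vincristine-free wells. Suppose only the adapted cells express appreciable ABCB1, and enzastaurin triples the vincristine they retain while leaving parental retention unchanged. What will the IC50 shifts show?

Enzastaurin should lower the vincristine IC50 in the adapted cells, by roughly threefold as a first estimate, while leaving the parental IC50 about where it was. The adapted curve will move left towards the parental curve, although it may well stop short of it.

Vincristine is a good ABCB1 substrate, so the adapted cells need more drug outside to reach a lethal amount inside. If enzastaurin triples what they retain, about a third of the external concentration should give the same intracellular exposure. The match need not be exact, because tubulin binding and efflux can saturate, and a retention measurement differs from five days of growth inhibition. The parental cells have little pump to inhibit and gain no extra vincristine.

Enzastaurin also inhibits PKCβ and could slow growth by itself over 120 hours. However, you express each combination series relative to its own enzastaurin-only wells, so an independent effect on cell number or MTT reduction divides out. It would have to suppress growth severely to distort the curves, which is unlikely at 1.25 μM in 10% serum.

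For each repeat, divide the IC50 without enzastaurin by the IC50 with it, and compare the lines on a log scale. Expect a ratio near one for parental cells and around three for adapted cells. Together with the retention result, that supports sensitisation through reduced ABCB1 efflux. Any remaining resistance could reflect incomplete pump inhibition or other adaptations, such as altered tubulin.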